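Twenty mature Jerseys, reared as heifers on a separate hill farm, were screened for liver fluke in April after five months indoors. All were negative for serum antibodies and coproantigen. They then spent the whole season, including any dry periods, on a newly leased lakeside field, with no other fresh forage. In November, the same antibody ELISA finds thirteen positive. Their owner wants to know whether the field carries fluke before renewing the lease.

**Question 1. When would positive results in mature cows be poor evidence against their current field?**

They are poor evidence when an earlier, untreated infection could explain them. Flukes picked up by heifers can apparently survive in small numbers and keep many of those animals seropositive for years. Antibody levels across ages, faecal tests and follow-up of negative animals are then needed to distinguish old infection from new.

**Question 2. Could the hill farm explain these thirteen positives?**

No. The cows were negative on both tests in April. Antibodies appear two to four weeks after infection and coproantigen after six to eight, so five months indoors allowed ample time for earlier infection to show. These cows seroconverted during a season spent on one field.

**Question 3. What should the owner be told?**

The lakeside field transmitted fluke this year, and the results can be taken at face value. The owner should arrange treatment with the vet, observing milk withdrawal rules, and weigh the cost of fencing off wet margins before renewing. Bulk milk antibodies can track progress afterwards.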